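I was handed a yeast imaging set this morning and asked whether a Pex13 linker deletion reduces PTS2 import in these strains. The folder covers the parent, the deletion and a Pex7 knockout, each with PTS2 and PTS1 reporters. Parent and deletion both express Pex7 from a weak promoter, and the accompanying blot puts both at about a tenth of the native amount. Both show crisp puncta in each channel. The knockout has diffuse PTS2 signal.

My first thought is whether a normal picture could be hiding something. That happens when a reused carrier is plentiful enough to keep delivering despite a fault, as native Pex7 can be. But these cells already have only about a tenth as much, the amounts match, and the parent still imports. The native surplus I would worry about is gone, so I have no reason to build more strains.

I can simply quantify what I have. I will outline peroxisomes using the PTS1 channel, subtract background, and calculate peroxisome-to-cytosol intensity for each reporter. Then I will average by culture and estimate the difference between deletion and parent, with a confidence interval. The knockout gives me the baseline for failed PTS2 import, and the PTS1 ratio tells me whether the organelles are generally healthy.

If the ratios agree, I will write that the deletion causes no detectable import defect at roughly one tenth of native Pex7. I will state the growth conditions and let the interval show how small an effect I could have missed.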